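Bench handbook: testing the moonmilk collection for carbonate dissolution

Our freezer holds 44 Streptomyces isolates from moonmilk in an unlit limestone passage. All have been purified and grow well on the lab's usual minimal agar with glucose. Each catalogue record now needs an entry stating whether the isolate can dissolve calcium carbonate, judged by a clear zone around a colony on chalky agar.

Most people would simply stir chalk into our usual agar, but its glucose can suppress clearing and may hide most dissolvers.

1. Pour minimal agar with 2 g/l CaCO₃ and no sugar as the primary plate, to avoid that suppression.
2. Pour a matching plate with 5 g/l glucose, because a few isolates may need sugar. Glucose can promote clearing on dilute nutrient agar, so its effect depends on the base.
3. Spot every isolate on both, and keep them at 28°C for four weeks beside uninoculated controls.
4. Record growth and halos separately, because thriving colonies can still be suppressed. Clearing on either plate counts.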